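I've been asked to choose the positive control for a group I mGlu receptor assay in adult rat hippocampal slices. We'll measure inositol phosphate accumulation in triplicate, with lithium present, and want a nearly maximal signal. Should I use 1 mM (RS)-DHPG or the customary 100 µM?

Wanting a maximum from a conventional dose makes me pause, since a dose that saturates one response may fall short for another. That happens, for unknown reasons, with long-term depression in adult rat CA1. There, 100 µM gives about half the maximum, the EC50 being near 120 µM dorsally and 70 µM ventrally, and the full dorsal effect takes about 1 mM, checked at 3 mM.

But that mistake requires carrying a concentration from one readout to another, and I'm not doing so. Mine is a receptor assay, exactly where 100 µM is nearly saturating. Ten times as much drug would buy little extra signal. I'll make up the control at 100 µM and run the triplicates as usual.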